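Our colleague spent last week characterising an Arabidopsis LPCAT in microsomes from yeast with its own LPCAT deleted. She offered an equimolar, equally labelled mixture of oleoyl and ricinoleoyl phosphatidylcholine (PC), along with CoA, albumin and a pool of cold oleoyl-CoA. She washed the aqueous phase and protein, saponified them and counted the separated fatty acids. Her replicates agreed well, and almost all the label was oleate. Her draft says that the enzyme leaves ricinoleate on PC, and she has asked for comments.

The draft's conclusion does not follow, because she never examined the fraction where released ricinoleate collects. The yeast's thioesterases cleave ricinoleoyl-CoA roughly five times as fast as oleoyl-CoA, and albumin gives real protection only to oleoyl-CoA. The cold pool does not stop this. With her mixture, one should expect around four fifths of the released label to be free ricinoleic acid, which her chloroform extraction removed. An enzyme that prefers ricinoleate would give exactly her result, with equally good replicates.

If she saved the chloroform phases, she should analyse them now. The full repeat should go as follows.

First, she should expose each acyl-CoA to empty-vector microsomes at the assay's albumin concentration to confirm how much survives.

Next, she should apply 9 nmol labelled PC to freeze-dried microsomes (about 40 µg protein) and add 200 nmol CoA, 1 mg albumin and 10 nmol cold oleoyl-CoA in 100 µl of pH 7.2 phosphate buffer. The incubation lasts an hour at 30 °C. One parallel set needs empty-vector microsomes, and another needs the CoA scavenger DTNB (dithionitrobenzoic acid) in excess over free thiols.

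After extraction with acetic acid and chloroform/methanol, she should resolve the chloroform lipids by thin-layer chromatography and count each free acid. The aqueous phase and protein should be washed three times with chloroform, saponified, acidified and extracted, and their fatty acids separated and counted.

For each acyl group, transfer then equals (acyl-CoA dpm + free acid dpm − the corresponding empty-vector dpm) / specific radioactivity. Selectivity is the ratio of those totals.

Finally, she should check that DTNB nearly abolishes both products. If free acid still appears, a phospholipase may be responsible. Omitting CoA will not settle this, since hydrolysis of the cold pool supplies more. Even a clean DTNB result supports the ricinoleoyl-CoA intermediate only indirectly, and the revised draft should say so.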